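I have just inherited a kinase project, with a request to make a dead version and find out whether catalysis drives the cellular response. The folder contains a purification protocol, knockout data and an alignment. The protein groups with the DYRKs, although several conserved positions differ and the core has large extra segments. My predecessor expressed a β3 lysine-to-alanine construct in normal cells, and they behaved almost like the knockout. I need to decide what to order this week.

It is tempting to call that construct dead and order nothing. With an ordinary kinase I would expect it to be near background. With these motifs and inserts, though, I should allow for anything up to half of wild type or more. The evidence for that is slim, and the idea that a rigid, pre-activated core explains it is speculative, so I need my own measurement.

Doesn't the knockout-like phenotype settle it? No, because a half-active protein can be strongly dominant negative, and a dead one can have no effect. Abundance, partners and substrates could all influence what the cells do.

So I will order a set. Alongside the lysine mutant, I want the activation-loop tyrosine changed to phenylalanine, substitutions at the odd loop residues, and a catalytic-aspartate mutant on general principles. I will also change unusual motif residues back to consensus, without assuming that this helps the enzyme. It could cripple it.

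While those are being made, I can try wild type on generic substrates and follow the best reaction over time to find its linear window. Then everything goes into one assay at matched enzyme amounts, with a mock purification. I need sufficient repeats to tell half from full activity, read from a single unsaturated exposure and plotted on one linear axis. Each score is 100 × (mutant − mock) / (wild type − mock). My control will be a well-behaved protein scoring close to zero. That choice matters most, since a half-active control would leave any later substrate screen with only about twofold contrast.

Back in cells, I will tabulate activity, expression and phenotype for each mutant. The transgene might depress the endogenous gene, so I need both transgene and total RNA, plus protein if I can detect it. If I score growth arrest, I will check viability so that toxicity cannot pass for function. Should a native substrate turn up, I will recheck residual activity on it.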